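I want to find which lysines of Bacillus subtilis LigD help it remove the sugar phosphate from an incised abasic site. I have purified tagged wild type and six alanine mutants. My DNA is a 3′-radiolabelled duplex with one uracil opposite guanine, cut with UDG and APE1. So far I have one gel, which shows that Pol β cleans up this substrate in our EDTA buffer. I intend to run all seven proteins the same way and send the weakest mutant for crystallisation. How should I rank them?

Change the reaction before ranking anything, because even your wild type will probably look dead. UDG and APE1 leave a one-nucleotide gap beside the 5′-deoxyribose phosphate (dRP). Pol β works there directly, but this LigD releases dRP detectably only once the gap is filled. The lyase chemistry needs no metal, yet the preceding synthesis needs both metal and nucleotide.

1. Build a filled substrate for the ranking. Anneal two adjacent strands that pair with every template base. Give the downstream strand a 3′ label and one extra, unpaired, 5′-phosphorylated deoxyuridine. UDG alone turns this into a dangling dRP, so poor synthesis cannot masquerade as poor release.
2. Assay it without nucleotides, with and without 0.6 mM MnCl₂. Manganese improves release and allows sealing.
3. Test wild type on your existing DNA with MnCl₂ and no excess EDTA. Compare no nucleotide, 10 µM dCTP and 10 µM CTP. Avoid ddCTP, which is inserted poorly. The filling requirement rests on endpoint gels, so confirm it here.
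4. Start with 60 nM enzyme and 0.5–1 nM DNA for 30 minutes at 30°C, adding earlier samples to separate the mutants. Stabilise with 100 mM fresh NaBH₄ on ice and run 20% urea-PAGE.
5. Calculate release as P/(P + remaining dRP substrate), where P sums the 5′-phosphate, adenylated and ligated bands. Purified LigD may already be adenylated, so all three can appear without ATP. Correct for spontaneous loss and uncut DNA with matched no-enzyme lanes.
6. Check that ligated product resists alkali, since sealing onto retained dRP leaves a labile site.
7. Trap the enzyme on the filled substrate with borohydride. Removing the tag should shift the adduct if it belongs to LigD.

Choose your candidate by corrected release on the filled substrate. Loss of the ligated band alone is insufficient, because ligase-dead proteins can retain lyase activity.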